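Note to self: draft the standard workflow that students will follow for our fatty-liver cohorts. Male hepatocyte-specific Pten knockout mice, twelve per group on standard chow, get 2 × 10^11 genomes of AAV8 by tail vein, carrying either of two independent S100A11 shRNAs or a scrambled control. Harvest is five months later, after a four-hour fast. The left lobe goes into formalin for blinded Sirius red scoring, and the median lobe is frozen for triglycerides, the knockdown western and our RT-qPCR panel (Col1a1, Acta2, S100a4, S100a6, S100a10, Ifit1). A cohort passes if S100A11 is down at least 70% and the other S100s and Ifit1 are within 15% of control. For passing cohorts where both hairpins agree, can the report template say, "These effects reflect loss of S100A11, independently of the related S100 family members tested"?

We should first ask whether anything besides S100A11 loss could produce a passing result. AAV and hairpin RNA can provoke innate immunity, but the control receives the same dose, and flat Ifit1 argues against a lasting difference in interferon signalling. Hairpins also compete with microRNAs and silence unintended targets, but two independent sequences are unlikely to produce the same artefact. The fast shifts liver lipids and the lobes differ, but we match both across groups. So we can reasonably attribute the effects to S100A11 knockdown.

Next, what does "independently" promise? Readers will take it to mean that the other S100 proteins play no part, whereas we have measured their mRNAs, in homogenized liver, on one day. That tests reasonably well for cross-silencing. However, our homogenate also contains macrophages, stellate cells and bile duct cells, which supply much of the S100a4 and S100a6 and could mask a change in hepatocytes.

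We also need to consider what else removing S100A11 might disturb. It binds annexins, including annexin A2, and S100A10 protein depends on annexin A2 for its stability. S100A10 abundance or location could therefore change while its mRNA stays flat. We have no evidence that this happens here, but both hairpins would cause it equally, and the cohort would still pass. An extra western would narrow that gap, although establishing independence would require showing that the effect persists when the relative is removed or held constant. That is more than a routine workflow needs.

I am confident that the design supports specificity but does not test independence. We should keep the workflow and have the template say, "These effects were reproduced by two independent S100A11 shRNAs, supporting their attribution to S100A11 knockdown. Whole-liver S100a4, S100a6 and S100a10 mRNA levels were within 15% of control at harvest."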